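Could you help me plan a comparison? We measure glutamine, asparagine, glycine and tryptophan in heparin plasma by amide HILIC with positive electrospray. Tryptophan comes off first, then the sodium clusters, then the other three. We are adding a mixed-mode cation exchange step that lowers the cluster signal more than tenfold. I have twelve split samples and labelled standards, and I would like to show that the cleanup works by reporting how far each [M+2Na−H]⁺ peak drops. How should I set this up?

Change your measure of success first, because three of those peaks may grow when the cleanup works. Sodium supplies adducts, but it also suppresses ionization. For polar amino acids eluting behind it, relief from suppression probably outweighs the reduced supply.

1. Judge sodium removal directly from the formate cluster at m/z 226.95.
2. Record your predictions. Expect larger [M+2Na−H]⁺ areas for glutamine, asparagine and glycine, and a smaller one for tryptophan, which is earlier and less polar.
3. Run each desalted extract beside its precipitated-only partner, with equal plasma equivalents injected and an extraction blank included.
4. Compare absolute areas for adducts and protonated ions separately. A ratio can fall while both areas rise.
5. Infuse your labelled standards after the column during injections of each extract type and solvent. Plot 100 × (extract signal / blank signal) − 100 against time, and see whether the negative region shrinks where each analyte elutes.

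The pattern rests on limited evidence and its explanation is unproven, so let your paired samples establish the size of each change.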